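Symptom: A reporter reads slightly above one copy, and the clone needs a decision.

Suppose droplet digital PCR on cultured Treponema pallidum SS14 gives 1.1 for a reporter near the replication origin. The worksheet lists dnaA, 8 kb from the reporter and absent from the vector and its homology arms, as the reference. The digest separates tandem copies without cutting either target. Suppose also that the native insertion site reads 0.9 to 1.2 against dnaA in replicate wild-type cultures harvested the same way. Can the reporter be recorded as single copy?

The usual approach is to divide the insert concentration by that of any single-copy gene, and its flaw is that the choice of gene can change the answer. In SS14, droplet digital PCR puts a single copy near the origin about one-third to two-thirds too high when the reference is the distant gene tp0574. Extra copies of the origin region in partly replicated chromosomes are suspected, but the tp0574 assay might instead count too few molecules.

Here the reference is dnaA, only 8 kb away. The two targets are copied at almost the same time, and tp0574 plays no part in the calculation, so the reading stands under either explanation. Finish the analysis in the ordinary way.

1. Calculate λ = −ln(negative droplets/total droplets) for the reporter and for dnaA. This allows for droplets that received more than one molecule.
2. Divide λ_reporter by λ_dnaA at equal DNA input. The digest has already separated any tandem copies, and leftover vector cannot add to the dnaA count.
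3. Compare the result with the wild-type values on the worksheet. A ratio of 1.1 lies inside 0.9 to 1.2. Against dnaA, a known single copy at this site can read about a fifth above or below 1, so the small departure needs no explanation.
4. Leave the number uncorrected. Dividing it by a factor meant for a distant reference would push a sound result too low.
5. Complete the vector backbone test and the whole-locus PCR or sequencing that every new clone receives. These establish the structure of the insertion, which no ratio can do.

There is no need for another reference or a repeat droplet run. Record the measurement as single copy and move the clone on to its routine structural confirmation.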